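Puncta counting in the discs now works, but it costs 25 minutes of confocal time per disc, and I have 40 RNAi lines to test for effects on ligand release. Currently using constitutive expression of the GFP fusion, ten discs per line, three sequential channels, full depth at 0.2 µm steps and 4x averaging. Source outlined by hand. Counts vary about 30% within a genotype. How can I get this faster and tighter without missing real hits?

Cut the imaging first. Going to 0.5 µm steps and 2x averaging takes you from 25 minutes to about five, and cropping to the source and receiving region saves more. Acquire spectrally distant channels together if bleed-through allows. Image five discs both ways, including a known release mutant or knockdown, to check that dim puncta and the effect survive.

For tighter counts, add tub-Gal80ts and induce for a fixed period, starting with 24 hours at 29°C, in larvae from four-hour egg collections at controlled density. If the same Gal4 drives the RNAi, this also shortens knockdown, so allow 48 to 72 hours or control the ligand separately with LexA. Segment the source automatically with one Fiji macro, and normalise counts to source size. Record source GFP separately, since retention there supports a release defect.

Then screen six discs per line, with a neutral RNAi and a positive control in each batch. That is about 20 hours plus controls, down from 167. At 30% variation, six discs will usually reveal a halving but can easily miss a 25% drop, so retest anything shifted by 20 to 25% with 12 to 15 fresh discs and an independent RNAi. Confirm hits by extracellular staining, because fewer puncta can also mean reduced uptake.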